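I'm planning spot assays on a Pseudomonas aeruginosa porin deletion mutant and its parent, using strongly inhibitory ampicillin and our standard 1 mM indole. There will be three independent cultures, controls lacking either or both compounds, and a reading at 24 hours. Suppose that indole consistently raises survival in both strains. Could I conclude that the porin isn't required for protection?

Yes. Your design resembles a risky one, since it applies the parent's dose to a strain that may respond over a different range. A mutation can shift the protective indole concentration, so that a mutant tested at just one level seems to have lost protection and its gene is wrongly called essential.

That mistake needs a negative result, however, and you are supposing a positive one. If cells without the porin are protected at any concentration, protection can occur without the porin. Nothing at another dose could undo that.

Run the assay at 1 mM as planned, with no indole series. Divide each ampicillin count by the matching antibiotic-free count, confirm that indole raises this fraction across your cultures, and report that the porin is not strictly required.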